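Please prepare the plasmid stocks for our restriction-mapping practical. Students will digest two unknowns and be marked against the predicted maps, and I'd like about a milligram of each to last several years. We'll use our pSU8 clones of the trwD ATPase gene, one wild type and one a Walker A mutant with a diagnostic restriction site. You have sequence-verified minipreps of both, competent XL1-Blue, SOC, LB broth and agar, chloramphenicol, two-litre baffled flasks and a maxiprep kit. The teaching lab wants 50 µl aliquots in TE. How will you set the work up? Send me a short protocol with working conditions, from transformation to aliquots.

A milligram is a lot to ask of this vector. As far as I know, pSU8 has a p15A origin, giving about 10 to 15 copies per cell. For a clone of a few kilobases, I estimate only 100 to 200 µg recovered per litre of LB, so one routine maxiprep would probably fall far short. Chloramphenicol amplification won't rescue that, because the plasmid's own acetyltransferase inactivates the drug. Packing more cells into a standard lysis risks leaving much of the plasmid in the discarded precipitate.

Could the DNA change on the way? Students will size every fragment, so that question covers the vector too, including the resistance gene I'm selecting on. One hazard there was found experimentally and couldn't be predicted from the map. In hosts carrying IS10, as XL1-Blue does, ordinary chloramphenicol selection can favour pSU8 clones with that element inserted before cat, especially ATPase mutants. A 2.3 kb backbone then runs at 3.6 kb. Gentler selection seems to reduce this, though the evidence is thin, so screening is still needed.

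I'll transform 10 ng of each plasmid, allow an hour in SOC, and select at 10 µg/ml from then on, checking that the host alone cannot grow. Eight-hour starters will go 1:500 into 500 ml cultures, shaken for 16 hours at 37°C, with the first litre's low-copy maxiprep yield setting the total volume. I'll pool only preps whose backbone band matches the original DNA, with no larger companion. These will be adjusted to 200 ng/µl in TE and kept at −20°C in 50 µl aliquots.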